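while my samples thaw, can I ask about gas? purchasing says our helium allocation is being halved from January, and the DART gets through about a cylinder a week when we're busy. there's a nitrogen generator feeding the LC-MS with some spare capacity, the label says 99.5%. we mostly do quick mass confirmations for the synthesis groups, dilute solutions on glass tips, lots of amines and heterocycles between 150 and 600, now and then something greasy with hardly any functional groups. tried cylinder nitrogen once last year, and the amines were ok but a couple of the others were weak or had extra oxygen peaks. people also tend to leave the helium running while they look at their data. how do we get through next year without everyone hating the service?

I'd make nitrogen the default and keep helium for the compounds that need it. Most of your amines and basic heterocycles should be fine, and stopping the idle flow could deliver much of the saving by itself.

Check that the generator can supply another 2 to 3 L/min at the DART's required pressure while the LC-MS is at full demand, and ask the DART manufacturer whether 99.5% is acceptable. Residual oxygen could worsen those extra peaks, so compare about ten typical compounds on generator nitrogen, cylinder nitrogen and helium before January. Start at your usual temperature and go 50 to 100 °C hotter for weak ones, since nitrogen heats samples less effectively. If the generator disappoints, use high-purity cylinders.

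Run one or two short helium sessions a week for greasy compounds, nitrogen failures and any question about oxidation, where an artefact at +16 could mislead. Try a little ammonia vapour for weak esters and ethers, looking for M+18. APCI on the LC-MS, if you have it, is another good fallback.

End every method in nitrogen standby, and fit a timed helium valve if people still forget. Leak-check the line and log cylinder pressure weekly. Above all, tell users that a miss on nitrogen gets a helium rerun, so nobody bins a good reaction.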